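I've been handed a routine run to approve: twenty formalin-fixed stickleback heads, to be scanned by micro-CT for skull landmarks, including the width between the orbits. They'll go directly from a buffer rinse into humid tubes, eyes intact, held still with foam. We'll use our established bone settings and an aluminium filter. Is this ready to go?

Some landmarks lie between a pair of solid, rounded structures, which gives me pause. If such objects absorb heavily, they alter the beam's spectrum enough to throw a dark band across the gap. Fish lenses do that after iodine staining, so for stained brain scans they are taken out first through small corneal-margin incisions.

But it's the absorbed iodine that makes them so opaque, and these heads pass from fixative to buffer to scanner without any. An unstained lens is protein and water, and attenuates much less than the bone I'm locating. Cutting into forty eyes would gain me nothing.

I'll approve the run as written. The heads can be rinsed, wedged in their tubes with the eyes untouched, and scanned at the usual settings, and I'll place the orbital landmarks along with all the others.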